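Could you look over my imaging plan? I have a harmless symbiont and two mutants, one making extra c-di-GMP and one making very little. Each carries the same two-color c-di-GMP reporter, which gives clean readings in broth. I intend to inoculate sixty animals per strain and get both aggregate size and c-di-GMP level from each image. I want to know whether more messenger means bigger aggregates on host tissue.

Measure size in separate animals given strains carrying only constitutive GFP, matching dose and timing to the reporter groups. Give GFP most of your animals, and record zeros. Your high mutant expresses the reporter most, which could disrupt its aggregates despite clean broth readings. Evidence for this is limited, so check it by comparing area, number and compactness between each strain's two versions, high mutant first. Trust reporter readings only where they match. Elsewhere, keep the GFP sizes and report that c-di-GMP could not be measured reliably in the host.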